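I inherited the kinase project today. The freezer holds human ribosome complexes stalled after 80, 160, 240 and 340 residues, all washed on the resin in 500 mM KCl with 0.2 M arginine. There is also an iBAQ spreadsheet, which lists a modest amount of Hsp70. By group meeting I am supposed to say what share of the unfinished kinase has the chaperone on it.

My instinct is to quote the ratio and say "at least". But what particle survives that wash? The 40S could be gone while peptidyl-tRNA stays on the 60S. Loosened bridge proteins might then attract Hsp70, and I would be crediting the kinase with sites we made ourselves. That explanation has thin support, so I need to test it here.

I'll start by dividing the spreadsheet values by each sample's large-subunit mean. I want the kinase near one. Low 40S proteins together with eIF6 would tell me the interface is open. Next I'll see whether Hsp70 changes between 80 and 340 residues or simply parallels eIF6.

Location will count most. I'll exchange into arginine-free HEPES with magnesium and 100 mM KCl, add 1 mM DSBU for one hour at 25 °C, and search the spectra against every component. Kinase links to uL29 would show that the chain is detectable.

If Hsp70 varies and links to the kinase, I can claim binding. If it stays level and links only to the ribosome, I'll present probable background and leave engagement in cells open.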